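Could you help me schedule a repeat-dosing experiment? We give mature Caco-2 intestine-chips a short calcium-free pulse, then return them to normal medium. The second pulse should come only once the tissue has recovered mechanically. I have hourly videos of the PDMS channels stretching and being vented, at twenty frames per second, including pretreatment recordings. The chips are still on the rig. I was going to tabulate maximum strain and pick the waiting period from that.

Set the interval from recoil time. PDMS dictates maximum strain, so injured tissue could look recovered immediately, whereas intact epithelium can lengthen recoil by around half.

Fit each release, after any instant drop, to ε(t) = ε_rest + A·exp(−t/τ_c). Then trypsinize, confirm the cells are gone and refilm without altering the pneumatics. Injury should push τ_c toward this cell-free value. Redose once it has returned to its pretreatment level, within scatter.

Labs disagree on how dependable this is, so check that pretreatment values clearly exceed baseline, and confirm recovery by junction staining in parallel chips.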